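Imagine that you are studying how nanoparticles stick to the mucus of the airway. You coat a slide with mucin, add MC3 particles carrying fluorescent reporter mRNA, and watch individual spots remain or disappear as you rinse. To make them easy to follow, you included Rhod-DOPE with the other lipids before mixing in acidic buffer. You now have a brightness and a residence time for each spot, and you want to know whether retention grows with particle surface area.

What belongs on your horizontal axis? Many of you will say rhodamine brightness, since phospholipids sit at surfaces. But think about the moment of assembly. The ionizable lipid is positive, and both the RNA and Rhod-DOPE are negative. The attraction that buries one probably buries the other, and the rhodamine signal ends up proportional to volume.

So correct for the illumination, then raise brightness to the power 2/3 for relative area, or 1/3 for relative radius. Skip that conversion and a particle with four times the area appears to have eight times as much, which makes retention look less sensitive to area than it is. Nor can you recover size from cargo divided by rhodamine, because volume cancels out. If you want area directly, label the PEG-lipid.

We know this only for MC3 particles, and the burial is inferred, so test your preparation. Plot log dye against log cargo, leaving out empty particles. With even loading, rhodamine should give a slope near one, and labelled PEG-lipid near two thirds.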